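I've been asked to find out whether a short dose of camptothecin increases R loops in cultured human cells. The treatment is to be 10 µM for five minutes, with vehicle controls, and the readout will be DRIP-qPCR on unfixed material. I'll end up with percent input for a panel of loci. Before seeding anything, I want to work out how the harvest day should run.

My instinct is to lyse quickly to catch a quick response, but that would defeat me. At selected loci, immediate lysis after this dose misses transient gains, meaning those gone after an hour of treatment, and weakens stable ones. The essential thing is to allow 15 drug-free minutes first.

That time lets topoisomerase I reseal nicks that SDS would make permanent. Those nicks probably destabilize hybrids during extraction, though I shouldn't write that up as fact.

Here is my order of work.

1. I'll warm drug-free medium and stagger replicate dishes so that the timings are exact.
2. I'll apply camptothecin or vehicle for five minutes.
3. I'll remove it and wash with PBS.
4. I'll add the fresh medium and incubate every dish for 15 minutes. Using 37°C seems sensible.
5. I'll lyse in buffer with 0.5% SDS and 62.5 µg/ml proteinase K.
6. I'll purify and fragment the DNA, save input, immunoprecipitate the hybrids and run qPCR, including a spike-in, a negative locus and RNase H controls.

Spending 15 minutes in total on Accutase harvesting, a PBS wash and pelleting would also work, but it hasn't been shown to be better, so I'll stay with the dishes.

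What can I claim afterward? Hybrids may form or lengthen during washout, so my numbers might not match the gain when the pulse ended. To show that a gain was already there, I'd use R-ChIP, immediately fixing cells that express inactive RNase H1 in 1% formaldehyde for 15 minutes at room temperature. I couldn't compare its magnitudes directly with DRIP.

Nor can I assume a benefit genome-wide, at loci that lose hybrids, or in primary cells. If the cells, poison, dose or timing change, I'll compare harvests with and without recovery. For the present job, I'm using the 15 minutes in both arms and saying so in the methods.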